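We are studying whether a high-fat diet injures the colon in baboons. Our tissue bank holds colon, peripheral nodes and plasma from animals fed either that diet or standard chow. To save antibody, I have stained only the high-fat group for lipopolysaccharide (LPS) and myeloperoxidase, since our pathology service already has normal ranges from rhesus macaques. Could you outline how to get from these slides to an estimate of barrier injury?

Use the chow-fed baboons as your reference, staining them alongside fresh sections from the high-fat group. Rhesus ranges can make another species look ill. Normal African green monkeys exceed them for both markers and overlap some rhesus with chronic SIV, while keeping an intact lining and almost no LPS in peripheral nodes. That does not establish what is normal for baboons, which only your controls can show.

Score each marker as 100 × positive area / tissue area, taking the mean of 9–12 fields at 200× per animal. Compare the difference between diets with the scatter among animals. Archived colon from chronically infected rhesus makes a useful positive control.

Next, measure injury directly on claudin-3 sections. Follow three or four stitched lengths of epithelium at 100× and report 100 × damaged length / total length. Stain colon and axillary nodes for E. coli as well as LPS, and assay each animal's plasma for LPS, soluble CD14 and intestinal fatty acid-binding protein.

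Report barrier failure if staining rises above chow levels together with epithelial gaps and microbial products beyond the gut.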